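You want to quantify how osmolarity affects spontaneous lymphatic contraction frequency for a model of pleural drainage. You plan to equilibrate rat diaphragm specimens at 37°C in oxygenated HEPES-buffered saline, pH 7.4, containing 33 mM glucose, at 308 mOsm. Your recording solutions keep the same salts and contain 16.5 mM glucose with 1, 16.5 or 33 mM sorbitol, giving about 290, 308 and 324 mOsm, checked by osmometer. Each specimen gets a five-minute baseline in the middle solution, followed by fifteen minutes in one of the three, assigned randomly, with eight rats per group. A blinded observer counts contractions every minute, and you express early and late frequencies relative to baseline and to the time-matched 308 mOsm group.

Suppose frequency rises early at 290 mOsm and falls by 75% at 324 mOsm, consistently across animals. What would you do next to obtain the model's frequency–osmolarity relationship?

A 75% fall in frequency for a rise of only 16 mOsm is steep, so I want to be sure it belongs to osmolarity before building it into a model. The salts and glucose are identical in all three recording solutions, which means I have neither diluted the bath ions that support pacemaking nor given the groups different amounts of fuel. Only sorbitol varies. To call the response osmotic, I need that solute to be inert, and none of my controls tests this. It appears from limited experimental evidence in this preparation, rather than from first principles, that sorbitol lowers frequency even at constant osmolarity, by something approaching half at my highest dose. The mechanism is uncertain. Both the slowing and the early acceleration may therefore be exaggerated, and normalizing to one sorbitol dose cannot remove an effect that changes with dose.

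I will set these data aside and use mannitol at 1, 16.5 and 33 mM, with unchanged salts and 16.5 mM glucose, for about 290, 308 and 324 mOsm. Two small checks come first. One compares my glucose concentrations with about 5 mM, so that I can choose levels that do not themselves suppress contractions. The other compares the middle mannitol solution with glucose-only saline at matched osmolarity, where I expect agreement for only about twenty minutes. If that holds, I will equilibrate without mannitol, record five minutes of baseline and fifteen of test solution, and fit peak and late frequencies separately. Only then will I know how much of that steep fall belongs to osmolarity.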